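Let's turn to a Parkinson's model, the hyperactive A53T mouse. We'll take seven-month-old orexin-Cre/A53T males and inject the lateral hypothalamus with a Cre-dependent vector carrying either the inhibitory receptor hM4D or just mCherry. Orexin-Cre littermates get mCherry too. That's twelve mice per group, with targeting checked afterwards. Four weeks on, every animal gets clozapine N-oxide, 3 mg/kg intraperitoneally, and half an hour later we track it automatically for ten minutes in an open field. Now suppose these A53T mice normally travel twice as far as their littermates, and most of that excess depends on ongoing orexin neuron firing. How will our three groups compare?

Your tracker measures distance, so anything that sedates a mouse could resemble a rescue. The obvious candidate is clozapine formed from CNO. However, all three groups get the same dose, and the two A53T groups share genotype, surgery and vector exposure. If hM4D did nothing, those two would travel equally far, whatever clozapine did. To hide a real effect, clozapine would have to remove most of the hyperactivity by itself. The small amount formed from 3 mg/kg might trim activity, but is unlikely to erase a twofold difference, and your mCherry groups would reveal it if it did.

Could silencing orexin neurons simply make the animals sleepy? It can reduce arousal, but inhibition is usually partial, and handling and a novel arena are strongly arousing over ten minutes. I would not expect immobility. Without hM4D littermates you cannot say the effect is unique to A53T mice, but that does not alter this comparison. Four weeks for expression and thirty minutes after dosing are both suitable.

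I expect the A53T mCherry mice to remain hyperactive, travelling about twice as far as the mCherry littermates, and the A53T hM4D mice to fall most of the way back towards the littermates. Setting littermate distance at 1, rough values would be 2 for A53T mCherry and 1.2 to 1.5 for A53T hM4D, with the remainder reflecting incomplete silencing and any orexin-independent excess. The gap between the two A53T groups can fairly be attributed to inhibiting orexin neurons.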